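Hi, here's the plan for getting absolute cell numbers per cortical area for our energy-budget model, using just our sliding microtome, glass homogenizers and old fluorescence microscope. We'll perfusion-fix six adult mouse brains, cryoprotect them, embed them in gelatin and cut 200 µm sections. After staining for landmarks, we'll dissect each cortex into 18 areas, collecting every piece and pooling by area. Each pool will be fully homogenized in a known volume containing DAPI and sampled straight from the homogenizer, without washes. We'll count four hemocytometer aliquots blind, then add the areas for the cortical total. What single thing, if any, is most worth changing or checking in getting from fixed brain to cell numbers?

Our estimate is nuclear concentration times volume, so let's follow the nuclei and see where they could go missing. We collect every piece and never wash the suspension, which removes the usual losses to discarded tissue and supernatant. Misplaced boundaries move cells between areas but cancel in the total, and shrinkage does not change cell number. The blade cuts some nuclei, but with diameters around 8 µm in 200 µm sections, that affects only about 4%.

Counting is also manageable. If we mix before each aliquot and count about 400 nuclei across the four, Poisson error is about 5% per pool, and it shrinks further across areas and animals.

That leaves the assumption that each cell yields one free, recognizable nucleus. Fixation makes nuclei tough enough to survive grinding, but ours also go through cryoprotection, gelatin embedding, sectioning and landmark staining. Residual gelatin could trap them, the stain could dim DAPI, and the extra grinding needed to disperse embedded pieces could break them. A smooth suspension would not prove full recovery, because destroyed nuclei are simply absent. Four aliquots and six brains could agree beautifully while sharing the same shortfall, and summing the areas provides no independent check. That bias would pass straight into our energy budget.

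We can test those extra steps with the equipment we have. In two or three brains, we take one hemisphere through the full procedure and dissect the opposite cortex whole, to matching boundaries, for direct homogenization after fixation. The two sides should contain nearly equal numbers. This will not reveal losses common to both, but direct homogenization of well-fixed tissue is the established version of the method.

The main remaining risk is an undercount from processing, so the one check worth adding is this paired-hemisphere comparison, done first. If the totals agree within about 10%, we proceed as planned.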